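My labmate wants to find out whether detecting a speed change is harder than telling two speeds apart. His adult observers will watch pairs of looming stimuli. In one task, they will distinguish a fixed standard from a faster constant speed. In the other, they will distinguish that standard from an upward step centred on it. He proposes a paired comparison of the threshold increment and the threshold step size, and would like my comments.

A centred step spans twice the gap between the intervals, so his scoring makes equal sensitivity look about 1.4 to 2 times worse. He should fit both tasks against end speed minus standard, compare thresholds at the same accuracy, and report whole steps second. A match implies equal sensitivity only if observers compare start or end speeds. I think that likely, but would reconsider if performance survived widely varying base speeds between intervals. He should claim a deficit only if the rescored change threshold is reliably higher.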